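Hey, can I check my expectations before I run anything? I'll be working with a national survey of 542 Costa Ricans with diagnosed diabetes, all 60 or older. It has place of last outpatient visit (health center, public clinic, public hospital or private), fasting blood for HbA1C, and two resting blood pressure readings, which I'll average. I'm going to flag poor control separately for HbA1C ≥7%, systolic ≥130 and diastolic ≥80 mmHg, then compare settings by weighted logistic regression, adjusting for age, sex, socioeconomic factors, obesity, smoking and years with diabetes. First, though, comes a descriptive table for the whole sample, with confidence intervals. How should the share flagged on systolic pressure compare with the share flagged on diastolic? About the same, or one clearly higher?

I start with what age does to arteries. As they stiffen, systolic pressure keeps rising, while diastolic pressure levels off in the fifties and then tends to fall. Diabetes adds to that stiffening. As a rough guess, I'd put this sample's mean systolic pressure at 140 to 145 mmHg, well above its cutoff, and its mean diastolic pressure near 80, right around its cutoff.

Now I imagine the table misleading me despite tidy data and correct weights, and I ask where that could have happened. One candidate is the thresholds, since 130/80 is strict for frail older people and could flag pressures their doctors accept. That matters for the label of poor control, and flagging nearly everyone could blur differences between settings. However, I'd expect roughly a quarter to remain below the systolic cutoff, which leaves useful contrast. Even at 140/90, systolic flags should be more common, so the ordering doesn't depend on that choice.

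The other candidate is the measurement itself. Two readings at one sitting can agree closely while both run high through nervousness or an undersized cuff. To erase the expected gap, though, I'd need diastolic pressure to be overstated by roughly 5 to 10 mmHg with systolic unaffected. Nervousness generally raises systolic pressure more, and a small cuff raises both, so that seems unlikely.

I therefore expect the systolic share to be clearly higher, at roughly 65 to 80%, against roughly 40 to 60% for diastolic. Most people flagged on diastolic pressure should also be flagged on systolic, with a substantial group flagged on systolic alone. With 542 people, each 95% interval should extend about four to six percentage points either way, depending on the survey design, so the gap should be easy to see. I'd go ahead with the table as planned.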